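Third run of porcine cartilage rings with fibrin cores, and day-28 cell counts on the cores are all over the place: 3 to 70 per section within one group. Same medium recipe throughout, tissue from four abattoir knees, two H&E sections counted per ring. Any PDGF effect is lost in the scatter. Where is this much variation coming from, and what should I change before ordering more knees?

My best bet is real variation between knees and harvest sites, amplified by counting only two sections. Outgrowth depends on the animal's age and the cartilage zone, and cells enter fibrin in patches, so one section can hit a cluster that the next misses. The other likely contributor is fibrin shrinking or dissolving away from the wall, leaving cells no bridge. Uneven erosion of the articular surface during culture may add scatter too, since loosened matrix can release cells.

You can separate these with what you already have. Plot counts by knee and run, then compare the two sections from each ring. Recut about six blocks at five or six levels, 150 to 200 µm apart, noting gaps and remaining core area. Large differences within a ring indicate sampling, clustering by knee indicates the tissue source, and low counts beside gaps or shrunken cores indicate the fibrin.

Evidence on erosion is mixed, so check it in your rings by grading each section's surface blind from 0 (smooth) to 3 (lost). If high counts go with erosion, compare PDGF and control at similar grades as well as overall, since extra cells may reflect breakdown rather than recruitment.

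If it's the tissue, put control and PDGF on neighbouring rings from every knee and analyse the differences within animals. Use one site, such as the trochlear groove, trim to the same thickness and zone, and ask for pigs of similar age slaughtered that day. If it's sampling, count five or six evenly spaced levels blind, report cells per square millimetre of core, and score surface cells separately. Average these to one value per ring.

If it's the fibrin, blot the hole before casting in place, use one fibrinogen lot at a final 10 to 20 mg/mL, and add aprotinin at around 100 KIU/mL to every group's medium. Mix small batches so the last cores aren't cast from half-clotted solution. Should all these checks come up blank, run live/dead staining on freshly cut rings, because blunt punches or drying can kill the cells lining the hole.

Hold the order until you've done the recount, since comparing within knees may reveal a PDGF effect in your existing runs. For the next run, I'd start with six knees from different pigs and three rings per treatment from each, treating the animal as your replicate.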